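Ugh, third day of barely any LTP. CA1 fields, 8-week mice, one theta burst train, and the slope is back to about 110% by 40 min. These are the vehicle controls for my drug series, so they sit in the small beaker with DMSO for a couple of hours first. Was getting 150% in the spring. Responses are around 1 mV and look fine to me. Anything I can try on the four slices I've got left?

I'd suspect the small beaker first. A couple of hours with weak bubbling, drifting pH or evaporation can spoil LTP while leaving a respectable 1 mV response. DMSO comes next, especially above 0.1%, then weak induction.

Move any slices still in the beaker onto mesh in a large volume of fresh, well-bubbled ACSF for an hour, then try this:

1. Run one straight from the main chamber without DMSO. Use 30 to 32°C, 2 to 3 ml/min, and a stable 20-minute baseline at 40 to 50% of maximal slope.
2. If that reaches about 150%, run the second after the usual DMSO exposure in a large, well-gassed volume (start incubating now). Good LTP implicates the beaker, while poor LTP suggests you need fresh or less DMSO. Repeat the pair with the last two.
3. If the first fails, give the next three or four trains, 20 seconds apart. Rescue suggests marginal induction. Otherwise, try the last two with freshly made ACSF and another stimulating electrode, checking calcium and magnesium against your spring recipe.

If all four have already sat in the beaker, failure today won't clear it, so compare holding conditions at the next dissection. Pause the drug series until the controls recover, since 110% leaves almost nothing to block.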